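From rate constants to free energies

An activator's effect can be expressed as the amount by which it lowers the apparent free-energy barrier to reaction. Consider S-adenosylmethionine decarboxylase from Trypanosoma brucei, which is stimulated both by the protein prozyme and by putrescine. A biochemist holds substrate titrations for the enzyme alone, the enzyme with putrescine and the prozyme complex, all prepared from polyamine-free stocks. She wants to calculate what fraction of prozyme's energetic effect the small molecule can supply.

Such titrations are assembled from short reactions in which labelled CO₂ is collected at several substrate concentrations. Each yields a value of kcat/Km that describes the enzyme as it was during those few minutes. That history matters here, because the putrescine response seems to emerge slowly even in the millimolar range. If reactions began with untreated stock, a smooth curve may describe partly activated protein.

Before calculating, establish how the samples were handled. Suitable data come from enzyme kept for about two hours at 37°C, with and without 4 mM putrescine, and then given substrate. Otherwise, repeat the titrations that way, as no established correction factor exists. This treatment is reported to give full stimulation without changing the basal rate. Support is slender, so verify both points by sampling over three hours.

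Next calculate ΔΔG‡ = RT ln F, where F is stimulated kcat/Km divided by basal kcat/Km, and divide putrescine's value by prozyme's. At 310 K, every twofold underestimate of F removes about 1.8 kJ/mol. That is a substantial loss when the full effect, roughly twentyfold, is worth about 8 kJ/mol.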